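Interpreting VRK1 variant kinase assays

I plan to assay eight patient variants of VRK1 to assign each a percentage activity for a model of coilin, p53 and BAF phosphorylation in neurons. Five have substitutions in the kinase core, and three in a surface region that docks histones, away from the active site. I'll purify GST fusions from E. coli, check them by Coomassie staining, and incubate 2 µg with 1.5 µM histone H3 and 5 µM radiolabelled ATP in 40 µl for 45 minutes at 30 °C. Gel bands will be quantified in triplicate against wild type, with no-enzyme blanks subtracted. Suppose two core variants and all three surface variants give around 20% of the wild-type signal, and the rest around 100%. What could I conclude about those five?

You could conclude that all five phosphorylate histone H3 poorly under these conditions, but you could not assign them 20% activity towards coilin, p53 or BAF.

The signal depends on substrate recognition as well as catalysis. Your three surface variants alter a histone-docking region, so weaker H3 binding could explain their entire deficit while leaving the active site intact. They might phosphorylate your model's substrates normally. The two core variants are more likely to have a general catalytic or folding defect, although its size may also differ between substrates. Coomassie staining checks amount and purity, and cannot separate these possibilities.

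Assay the variants directly on coilin, p53 and BAF, with autophosphorylation as a supporting check of catalysis. Use initial rates and less enzyme, since 2 µg is roughly 0.7 µM against 1.5 µM H3, and wild type could plateau within 45 minutes. Loss across all substrates would indicate a general defect, while loss on H3 alone would indicate impaired docking. Give the model a separate value for each variant and substrate.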